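Observational fear conditioning measures how much a mouse learns from seeing others receive a tone followed by a shock. In C57BL/6J mice, observers caged alone from the preceding day later freeze less than those left with companions, for unknown reasons. Standardising a procedure evidently does not cancel the living conditions that lead up to it.

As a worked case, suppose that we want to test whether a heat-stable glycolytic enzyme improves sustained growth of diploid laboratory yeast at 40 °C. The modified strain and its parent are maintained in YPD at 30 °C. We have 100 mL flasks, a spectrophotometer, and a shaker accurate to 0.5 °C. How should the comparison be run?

These organisms also live in one setting and are examined in another, so early results may partly describe the first. Maintenance at 30 °C takes the place of caging. Its particular effect in yeast can be to mask a difference, possibly through leftover enzymes and lipids, so a single curve risks a false negative. For mice the answer is to preserve their usual life, but yeast must grow out of theirs.

Allow for a benefit being undetectable during the first day or two of heat. Start five independent lineages per strain at OD600 0.1 in 20 mL of YPD, shaking at 40 °C. Record density every 24 hours and reset to 0.1 in fresh medium, for about seven passages. Compare the strains' 24-hour densities only after both have stopped trending.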